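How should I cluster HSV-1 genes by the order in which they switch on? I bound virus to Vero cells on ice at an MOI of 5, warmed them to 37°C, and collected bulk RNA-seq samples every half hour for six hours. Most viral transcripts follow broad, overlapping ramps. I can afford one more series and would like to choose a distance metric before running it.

Change the infection first, because no metric will cleanly separate stages mixed in every tube. Cells start expressing hours apart, apparently largely through variation inside the nucleus, so synchronizing entry cannot align them.

Bind for an hour at 4°C, wash cold, then shift rapidly to 39°C and stay there. That temperature narrows onset most. Also use an MOI near 20, which helps timing even though 5 infects nearly everything.

Include time-matched 39°C mocks. The evidence mainly involves a heat-responsive reporter, so check a native gene before sequencing. Late clusters may not sharpen.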